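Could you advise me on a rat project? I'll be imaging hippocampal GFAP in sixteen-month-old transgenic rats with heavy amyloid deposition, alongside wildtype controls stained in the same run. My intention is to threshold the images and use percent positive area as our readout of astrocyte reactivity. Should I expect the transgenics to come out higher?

Above all, measure each mask twice, once intact and once after filtering out small objects to leave large clusters. Your totals may well rise, but in plaque-laden mice they can dip below wildtype despite focal astrogliosis. Even those results vary by lab, so treat this as a risk to check in rats.

Start with a 1400 µm² cutoff, which comes from 40 µm mouse DAB sections at 10×, and also try half and double that. Report both measures by subregion. If cluster coverage consistently increases, take that as evidence of focal astrogliosis even without a higher total.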